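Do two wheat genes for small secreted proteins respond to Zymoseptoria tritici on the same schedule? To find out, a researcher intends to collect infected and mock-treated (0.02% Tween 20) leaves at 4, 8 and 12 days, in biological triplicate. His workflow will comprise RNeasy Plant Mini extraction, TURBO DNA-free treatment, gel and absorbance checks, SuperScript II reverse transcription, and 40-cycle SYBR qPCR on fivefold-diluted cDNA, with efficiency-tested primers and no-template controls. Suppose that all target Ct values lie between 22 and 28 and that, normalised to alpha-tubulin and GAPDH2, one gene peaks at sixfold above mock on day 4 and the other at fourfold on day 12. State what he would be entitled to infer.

Let's ask what besides transcript could produce these signals. Genomic DNA is a candidate, because SYBR reports any amplified product and no-template controls cannot reveal DNA carried in with the RNA. There is no control without reverse transcriptase listed, so we should estimate how much it could matter.

After column purification and TURBO DNase treatment, we would expect very few copies of a low-copy wheat gene per reaction, giving a Ct roughly in the mid-thirties or no signal at all. Our weakest target signal is at 28. A background at 33 would supply about 3% of that, and far less at 22. To manufacture a fourfold rise, DNA would have to supply three quarters of the signal, selectively in infected replicates. It would also have to favour one gene on day 4 and the other on day 12, although contaminating DNA carries both. A few reactions without reverse transcriptase would document the point, but carryover is not a credible explanation for this pattern.

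Could the references be drifting as infected tissue begins to deteriorate around day 12? Some drift could alter the exact fold changes, but erasing the late induction would require the combined tubulin and GAPDH2 baseline to have fallen fourfold, which should be visible in their Ct values at equal RNA input. Both targets also share that denominator, so it cannot change their behaviour relative to each other. The time-matched mocks account for leaf age and Tween.

Provided the replicates support the differences, we can infer that both genes respond to infection on different schedules. One shows its greatest measured induction early, about sixfold on day 4, and the other late, about fourfold on day 12. These are transcript peaks among the three sampled days, so the true maxima could lie between or beyond them.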